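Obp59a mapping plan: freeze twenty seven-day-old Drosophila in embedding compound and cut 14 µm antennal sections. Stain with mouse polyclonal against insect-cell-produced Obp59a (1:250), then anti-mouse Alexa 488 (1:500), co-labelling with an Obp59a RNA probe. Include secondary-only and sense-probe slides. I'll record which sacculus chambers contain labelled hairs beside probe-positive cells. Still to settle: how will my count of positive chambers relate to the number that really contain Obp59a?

The count should match the number of chambers that really contain Obp59a, taking the pattern that repeats across well-sectioned antennae.

A polyclonal could bind another odorant-binding protein or stick to cuticle, and the secondary-only slides would not reveal that. However, a chamber only counts when its labelled hairs lie beside cells positive for Obp59a RNA. A false chamber would therefore need the antibody and a sequence-specific probe to give spurious signals in the same place, repeatedly. That is unlikely, especially as Drosophila odorant-binding proteins share little sequence. The secondary-only and sense slides will show how much autofluorescence and detection background to discount.

Undercounting is also unlikely. Support cells secrete the protein into the lymph of their own sensilla, so protein and RNA should be adjacent. A single 14 µm section can miss a chamber, but twenty flies should provide many views of all three.

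I'll identify each chamber by its anatomy and record those with reproducible paired labelling as containing Obp59a.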